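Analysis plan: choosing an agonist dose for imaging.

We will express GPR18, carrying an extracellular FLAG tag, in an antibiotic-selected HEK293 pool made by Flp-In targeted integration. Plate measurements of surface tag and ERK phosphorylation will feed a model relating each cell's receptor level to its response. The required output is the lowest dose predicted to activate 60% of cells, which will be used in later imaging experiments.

GPR18 levels in HEK293 Flp-In pools range widely, down to undetectable, so an average could make an unreachable 60% target look attainable. We will therefore first measure FLAG staining of chilled live cells by flow cytometry, with untransfected parental cells defining background. No typical spread is established, so our own histogram will decide the model. Uniformly faint staining will prompt better detection, and one narrow positive peak will justify the average. Otherwise, we will try resampling background-subtracted intensities, floored at zero and scaled to average one. If too few cells can respond, we will redefine the target among receptor-positive cells.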